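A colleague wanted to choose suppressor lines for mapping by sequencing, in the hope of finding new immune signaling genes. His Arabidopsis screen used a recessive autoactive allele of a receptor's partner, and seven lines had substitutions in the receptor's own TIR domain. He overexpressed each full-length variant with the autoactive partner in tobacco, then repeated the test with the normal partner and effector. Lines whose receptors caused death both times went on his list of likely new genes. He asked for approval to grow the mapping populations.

Both of his tests used the overexpressed, full-length pair, so their agreement offers little reassurance. That arrangement can support death despite a damaged TIR domain, whichever trigger is supplied. He could spend months mapping a supposed new gene and arrive back at the receptor.

Before approval, he should test all seven substitutions in the isolated domain. He needs a tagged wild-type fragment that dependably kills and covers the mutated positions, comparable to RPS4 residues 1–250 with C-terminal GFP. Each mutant version should go into Nicotiana tabacum alone, sharing a leaf with the wild-type fragment and a GFP control, and be scored at roughly three days. If the domain has no autoactivity, he must rely on genetics.

His two full-length series remain useful, provided that the autoactive mixture contained no normal partner, which can dampen the response. He should add immunoblots of both formats, sampled before collapse, to identify proteins that simply accumulate poorly.

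The list should then be redrawn. Any variant with normal protein levels and reproducibly diminished death in either format is impaired, most convincingly when both fail. A dead patch from the pair does not cancel a green patch from the fragment. Such a line has a TIR signaling defect and should be held back from mapping. Only variants active in both formats remain candidate passengers.

Finally, he should cross the discordant lines and the candidate passengers to a partner knockout and to a knockout of both genes. Stunted, defense-expressing progeny from the former and healthy progeny from the latter show that the receptor allele explains suppression, making mapping unnecessary. He should keep all seed until then. Fragment-only defects have little genetic validation, and some may be tolerated in plants, so a known neutral variant would also be a worthwhile control.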